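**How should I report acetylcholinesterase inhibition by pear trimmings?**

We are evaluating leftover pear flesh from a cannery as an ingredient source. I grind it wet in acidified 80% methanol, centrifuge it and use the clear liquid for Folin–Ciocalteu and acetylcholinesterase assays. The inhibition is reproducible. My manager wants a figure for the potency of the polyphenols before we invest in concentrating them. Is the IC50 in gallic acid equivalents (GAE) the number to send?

**Best answer:** Your only cleanup is centrifugation of wet fruit in aqueous methanol, which can leave protein dissolved. Apple flesh treated this way retains thaumatin-like protein, and that fraction inhibits both acetylcholinesterase and monoamine oxidase A. Your figure could therefore overcredit polyphenols. The evidence is limited to one apple cultivar in vitro, and protein-bound phenolics might contribute, so test your pears directly.

1. Run extract representing 20–35 mg of flesh on reducing 15% SDS-PAGE, with sample buffer as a control, and stain with Coomassie. The apple protein appears near 33 kDa, but pear may differ. Naming any band requires mass spectrometry.

2. Measure protein by Bradford alongside your Folin readings. Compare it with band intensity, because polyphenols distort Bradford results.

3. If protein is present, separate it without denaturing it. This is the decisive step. Inject 1 mL onto a 120 mL Superdex 75 column running at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Follow absorbance at 280 nm, looking for protein at roughly 0.6 column volumes.

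4. Keep collecting, since phenolics adsorb to the resin and may emerge around 0.9 and 1.3 volumes. Recover the last pool by injecting 1 mL of 1 M NaOH, then neutralise it quickly to limit degradation.

5. Check by gel that the phenolic pools are free of the band, and redetermine their GAE. Ultrafiltration or solid-phase extraction can substitute if you verify protein removal and phenolic recovery.

6. Assay the starting extract, protein and phenolic pools with matched buffer blanks. Use protein units for the protein and GAE for the phenolics.

7. Estimate the protein's share as crude IC50 × (moles of protein per mole of GAE) ÷ protein IC50, with the IC50 values in µM GAE and µM protein respectively. This assumes additivity, which can fail, so do not use it as a correction.

Send your manager the values measured after protein removal. If you claim only whole-extract activity, you can skip the separation.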